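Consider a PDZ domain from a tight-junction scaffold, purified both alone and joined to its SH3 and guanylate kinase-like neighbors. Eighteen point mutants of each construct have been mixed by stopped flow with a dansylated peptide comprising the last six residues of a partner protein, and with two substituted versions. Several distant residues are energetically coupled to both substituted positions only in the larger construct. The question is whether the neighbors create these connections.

Before crediting the neighbors, repeat those cycles and some near-zero controls in both constructs with a natively extended peptide. Coupling belongs to the whole complex, dye included. Strong distal couplings can vanish on lengthening, making the maps more alike, even when affinity barely changes and two ligand positions agree.

Calculate RT ln[(Kp × Kl)/(Kw × Kpl)] from the protein-mutant, ligand-mutant, wild-type and double-mutant dissociation constants, respectively. Subtract isolated from multidomain couplings for each peptide, propagating errors. Differences that persist support a neighbor effect. Report those that disappear as specific to the labeled hexapeptide complex.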